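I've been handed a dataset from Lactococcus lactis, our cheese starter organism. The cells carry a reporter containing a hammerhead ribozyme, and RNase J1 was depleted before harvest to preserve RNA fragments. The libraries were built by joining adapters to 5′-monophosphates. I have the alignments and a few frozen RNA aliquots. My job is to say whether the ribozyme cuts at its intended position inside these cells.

Hammerheads leave 5′-hydroxyls, so my libraries cannot see the fresh cut. In RNase J1-deficient B. subtilis, an unknown activity trims two nucleotides from glmS and EndoA hydroxyl ends, exposing monophosphates. The true start, +1, looks empty while +3 peaks, sometimes with further steps. Something similar here could make me wrongly report miscleavage.

I can't assume that offset for another species and ribozyme. I'll split an aliquot and ligate with and without kinase treatment. A kinase-dependent start should mark +1, and its distance from any untreated peaks will give my offset.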